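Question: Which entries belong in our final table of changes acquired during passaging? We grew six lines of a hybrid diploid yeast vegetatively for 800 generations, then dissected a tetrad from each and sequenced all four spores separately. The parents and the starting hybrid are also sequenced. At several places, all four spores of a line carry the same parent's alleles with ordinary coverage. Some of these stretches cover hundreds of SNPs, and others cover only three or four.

The usual approach is to count each run of markers fixed for one parent as a loss-of-heterozygosity tract. Its weakness appears when the calls come from diploid reads. Neighboring heterozygous SNPs can then be miscalled together, even at good depth, so runs of fewer than about ten need independent confirmation.

Your genotypes come from four separately sequenced haploids. Each has just one allele to read, and retained heterozygosity would show up as a difference among spores. This is already the evidence that would be used to confirm a short diploid call. Go ahead and count the tracts, including those with three or four SNPs.

1. Restrict the table to markers that were heterozygous in the starting hybrid and have a clear call in every spore. A missing call cannot count as agreement.
2. Check that each set of spores is a true tetrad. Markers outside the tracts should overwhelmingly segregate 2:2.
3. Identify consecutive markers segregating 4:0 for the same parent. Leave out 3:1 markers, which indicate meiotic conversion at a site that was still heterozygous.
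4. Record coverage across each tract. The ordinary depth you see argues against a copy-number change.
5. Merge nearby runs by one stated rule for all six lines, and record each tract's coordinates, parent, SNP count, and internal or terminal position.
6. Report tracts per line, stating that all were established by segregation. Show the short ones as their own category so that readers can compare your totals with those from diploid sequencing.

The ordinary limits of marker data still apply. A conversion that falls between SNPs is invisible, and after 800 generations one tract may reflect more than one repair event. Neither is a reason to discard a short stretch on which all four spores agree.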